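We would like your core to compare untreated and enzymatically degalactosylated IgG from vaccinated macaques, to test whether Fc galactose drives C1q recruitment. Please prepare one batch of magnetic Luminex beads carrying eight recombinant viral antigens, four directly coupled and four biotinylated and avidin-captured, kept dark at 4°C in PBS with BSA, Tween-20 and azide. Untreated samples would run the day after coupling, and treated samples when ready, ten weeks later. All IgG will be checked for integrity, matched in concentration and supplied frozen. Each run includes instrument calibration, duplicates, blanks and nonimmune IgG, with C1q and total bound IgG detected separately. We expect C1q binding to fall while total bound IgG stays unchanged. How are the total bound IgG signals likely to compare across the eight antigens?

Removing Fc galactose should leave antigen recognition intact, and ordinary anti-IgG detection depends little on that sugar. With integrity checked, concentrations matched and samples frozen, the antibodies themselves give little reason to expect a change in total binding.

That expectation also requires an unchanged antigen surface. A single bead batch normally provides one because the samples meet the beads at about the same age. Here, untreated IgG meets day-old beads and treated IgG meets ten-week-old beads. Darkness protects the dyes, azide prevents microbial growth, and cold slows deterioration, but none ensures that eight recombinant proteins remain folded and assembled.

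The directly coupled antigens are covalently anchored, yet can still unfold or shed subunits. The captured antigens share those risks and add a noncovalent attachment. Biotin binds avidin very tightly, so substantial release is not inevitable, but ten weeks in detergent-containing buffer gives those four an additional opportunity for loss. The stability of each protein could still outweigh the coupling chemistry.

The controls would not resolve this. Calibration checks the instrument, duplicates measure precision, and blanks and nonimmune IgG measure background. None tracks active antigen. Nor would dividing C1q by bound IgG rescue the comparison, because C1q recruitment depends nonlinearly on closely spaced Fc regions. Modest antigen loss could cause a disproportionate fall in C1q and imitate the predicted galactose effect.

Total bound IgG is therefore likely to shift unevenly, holding steady for some antigens and falling for others in the treated run, with the avidin-captured set at some additional risk. Such differences could not be attributed to degalactosylation. I recommend keeping the untreated IgG frozen until the treated samples are ready, then running both on the same plates with freshly coupled beads.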